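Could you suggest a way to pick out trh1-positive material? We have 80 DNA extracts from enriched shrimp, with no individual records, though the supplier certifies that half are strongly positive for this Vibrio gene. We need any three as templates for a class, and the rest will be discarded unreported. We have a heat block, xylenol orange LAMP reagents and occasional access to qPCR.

People often worry that amplification detects dead bacteria, but you only want DNA.

The cheapest option, the dye, does need more than amplification: the pH must also drop below 6.7. Such an added hurdle hides weak positives, and in shrimp extracts a trh1 reaction can make product without going yellow. That misleads when someone counts the positives or declares a negative sample clean. You will do neither. With about 40 strong candidates and only three needed, overlooking one just means choosing another.

Use the colour assay with your usual positive and no-template controls. Run a dozen extracts at a time, keep the first three that turn yellow, and don't retest the others.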